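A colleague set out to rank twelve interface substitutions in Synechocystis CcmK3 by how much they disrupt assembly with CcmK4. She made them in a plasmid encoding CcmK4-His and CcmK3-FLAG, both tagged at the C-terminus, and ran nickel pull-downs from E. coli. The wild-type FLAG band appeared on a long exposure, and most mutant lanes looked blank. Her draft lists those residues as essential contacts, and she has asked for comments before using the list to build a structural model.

Rebuild the parent with N-terminal His on CcmK4 and C-terminal FLAG on CcmK3 before ranking any substitution. Her present design underreports even wild-type association. C-terminally tagged CcmK4 appears to undergo proteolysis and is recovered less well alongside CcmK3, and same-end tagging weakens the partner band. With the parent already near the detection limit, a mild defect and a complete loss both look blank.

She should first test the new wild-type construct beside a control co-expressing His-tagged and FLAG-tagged CcmK4. She wants plentiful, intact bait and a clear partner band, though one weaker than the control. Only then should she transfer the substitutions and repeat the pull-downs with wild type on every blot.

Each lane also needs a check of bait recovery. An aggregation-prone mutant can take CcmK4 out of the soluble fraction, and a blank obtained that way does not identify a contact.

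The support for this layout is qualitative and may not extend to other paralogs. For a new pair, she should compare all four tag-position combinations by co-expression before making mutants.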